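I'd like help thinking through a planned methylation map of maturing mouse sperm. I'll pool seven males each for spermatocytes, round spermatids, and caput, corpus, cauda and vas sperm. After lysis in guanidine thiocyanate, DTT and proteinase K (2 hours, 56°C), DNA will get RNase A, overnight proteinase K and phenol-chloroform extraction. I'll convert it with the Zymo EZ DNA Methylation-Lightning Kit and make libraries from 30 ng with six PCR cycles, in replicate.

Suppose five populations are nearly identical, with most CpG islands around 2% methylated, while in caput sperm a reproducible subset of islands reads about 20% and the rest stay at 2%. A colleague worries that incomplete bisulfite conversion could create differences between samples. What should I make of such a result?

I would read this as real methylation in the DNA of your caput preparations. Incomplete conversion is a very unlikely explanation.

Unconverted cytosines do read as methylated, but your own data would limit how much that can contribute. Islands reading 2% mean that conversion there is at least roughly 98%, and this holds in the caput libraries themselves. A poorly converted sample would show a raised floor across islands generally, whereas yours would show an 18-point rise at a reproducible subset.

Could those islands simply resist conversion because they are GC-rich and hard to denature? The same sequences are present in the other five populations, where they read low after the same chemistry. Residual protein is also a poor explanation after guanidine, DTT, two proteinase K digestions and phenol-chloroform, especially since the more tightly cross-linked cauda and vas sperm convert well. To satisfy your colleague, look at non-CpG cytosines within the affected reads. Failed conversion would leave those unconverted too, while CpG methylation would not.

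The useful follow-up is to ask which molecules carry the methylation. Individual reads will show whether 20% means a minority of heavily methylated molecules or light methylation on most of them. Imprinted control regions in the same data will help you tell whether those molecules are sperm genomes or accompanying somatic DNA, which determines whether you can describe the caput signal as a step in sperm maturation.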